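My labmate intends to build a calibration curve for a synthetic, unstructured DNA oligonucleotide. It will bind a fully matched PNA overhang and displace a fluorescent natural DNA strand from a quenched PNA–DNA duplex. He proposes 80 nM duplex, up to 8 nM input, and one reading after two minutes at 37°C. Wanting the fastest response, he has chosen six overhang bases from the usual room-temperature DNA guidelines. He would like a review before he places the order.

Six bases give away speed, and two minutes risks catching the reaction unfinished. In the sequence family described so far, this displacement accelerates through ten bases, barely approaching 10⁵ M⁻¹s⁻¹; sturdy PNA–DNA pairs and the warmer conditions plausibly account for that. With ten bases, 2.3/(kC) suggests 5 to 16 minutes for 90% completion, taking C as 80 nM and k from 10⁵ down to 3 × 10⁴ M⁻¹s⁻¹. He should order ten, follow the first reactions beside a blank for at least an hour, and choose his reading time from those curves.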